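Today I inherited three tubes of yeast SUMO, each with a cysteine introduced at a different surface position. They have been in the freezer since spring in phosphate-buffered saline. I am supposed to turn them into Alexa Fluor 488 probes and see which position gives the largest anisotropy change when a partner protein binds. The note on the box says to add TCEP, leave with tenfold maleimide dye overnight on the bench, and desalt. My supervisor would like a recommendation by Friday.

A rushed comparison could credit a signal to a position that carries hardly any dye. Months without reductant may have left these proteins as disulfide dimers, and TCEP does not always open them. Overnight, the maleimide would slowly attack lysines and the amino terminus. I could still see binding, and even competition by unlabeled SUMO, so neither would warn me.

My first job is therefore a nonreducing SDS gel of each variant, untreated and after 10 mM DTT for 30 minutes at room temperature. Any band at double the mass must essentially vanish, or I will adjust the concentration and time. Evidence for TCEP resistance is narrow and may not extend to SUMO, so TCEP gets its own lane.

Once I have monomer, I will desalt thoroughly, since DTT consumes maleimide, and immediately give it fivefold dye for two hours at room temperature and pH 7.4. Cysteine-free SUMO treated alongside should stay almost dark. I want about one dye per protein, and tryptic peptide mapping that shows it only on cysteine, before I rank any positions.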